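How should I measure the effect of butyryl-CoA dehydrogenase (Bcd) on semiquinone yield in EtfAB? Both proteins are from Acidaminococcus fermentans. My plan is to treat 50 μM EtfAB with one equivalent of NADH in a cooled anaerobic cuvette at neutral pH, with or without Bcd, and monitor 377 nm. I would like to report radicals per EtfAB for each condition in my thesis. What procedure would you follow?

Base the yields on electron paramagnetic resonance (EPR). With Bcd present, expect 377 nm to barely change even though about one anionic semiquinone per EtfAB forms, which is more than forms without Bcd. The trace alone would miss that radical. Binding probably weakens its absorbance, so fitting free-protein spectra could also undercount it, although hydroquinone formation and NADH consumption may explain much of the flatness.

1. Titrate EtfAB anaerobically with dithionite until its 377 nm peak is maximal. This is your preformed semiquinone.

2. Mix it with Bcd at your working concentrations, for example 50 μM EtfAB and 25 μM Bcd tetramer. Record each protein separately at the same final concentration, add those spectra, and compare the sum with the mixture. Look closely, because the drop at 377 nm can be only about 5% and occurs within milliseconds.

3. Repeat with oxidized EtfAB. A change here too means that the effect is not specific to the radical.

4. If only the semiquinone mixture changes, compare it by EPR with unmixed semiquinone at the same concentration. A lower count means radical was lost. An unchanged count points to an optical effect, without identifying the flavin responsible.

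5. Run matched NADH reactions with and without Bcd, and freeze the endpoints anaerobically.

6. Prepare dithionite-titrated semiquinone standards at 5, 10, 20, 40 and 80 μM. Record standards and samples at 130 K under identical, nonsaturating conditions.

7. Plot the standards' double integrals against concentration, read each sample's radical concentration from that line, and divide by its EtfAB concentration.

8. Replicate both endpoints, since the size of the gain from Bcd is not well established.

Ordinary fitting is appropriate when mixed and summed spectra agree for all relevant redox states and the trace isn't unexpectedly flat. For your reaction, book the EPR time and report the calibrated counts.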